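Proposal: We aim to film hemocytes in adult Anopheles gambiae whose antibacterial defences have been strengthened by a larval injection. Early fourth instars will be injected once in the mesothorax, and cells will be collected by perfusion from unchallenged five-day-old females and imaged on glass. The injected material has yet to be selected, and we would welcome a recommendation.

Review: You are asking one early treatment to hold an animal in an altered state much later. Such states can lapse when whatever provoked them is eliminated, so the lifetime of the material matters. Here it probably has to bridge metamorphosis. With killed bacteria, the tidy choice, you would risk filming ordinary hemocytes and deciding that stronger defence involves no change in their behaviour.

Heat-killed E. coli given this way does not appreciably improve adult clearance. Live E. coli and undegradable beads both do, probably because they stay in the animal.

Inject about 34,000 live colony-forming units in 69 nL, and expect roughly 45–75% more circulating hemocytes in the adults. Plate some females to measure carryover, since you may be filming a continuing response. Include LB, killed-cell and 1 µm microsphere groups to see which changes accompany a persistent stimulus and which require infection.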